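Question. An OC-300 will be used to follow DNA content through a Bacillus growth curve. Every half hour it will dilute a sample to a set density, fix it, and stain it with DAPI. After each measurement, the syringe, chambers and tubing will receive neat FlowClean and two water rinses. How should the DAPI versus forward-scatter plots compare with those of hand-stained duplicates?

Model answer. Rising cell numbers might seem likely to exhaust the dye, but every sample is brought to the same density.

The more important difference is that only the automated samples incubate in vessels just treated with something that breaks down biological material. Rinsing may leave a little behind, and incubation gives it time to work. FlowClean contains protease and detergent, and leftover droplets probably attack the incoming cells. The automated plots may therefore depart from the manual ones, in a direction that can't be predicted, and the departure could be misread as altered DNA content.

The wash should be one part FlowClean to 99 parts ultrapure water, still followed by two rinses. Even 10% can distort fingerprints, while neat cleaner removes cells little better than water. At 1%, the plots should agree within replicate variation, which the duplicates will test for this strain. Roughly 1–4% of each sample will still carry into the next.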